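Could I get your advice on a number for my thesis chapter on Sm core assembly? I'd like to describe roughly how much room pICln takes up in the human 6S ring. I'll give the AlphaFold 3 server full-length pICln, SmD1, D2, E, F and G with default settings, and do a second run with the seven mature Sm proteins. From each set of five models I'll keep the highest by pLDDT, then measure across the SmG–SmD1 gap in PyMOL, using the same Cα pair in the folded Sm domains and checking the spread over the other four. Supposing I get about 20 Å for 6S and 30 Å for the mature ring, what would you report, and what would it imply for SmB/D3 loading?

Let's ask what AlphaFold learned from: mostly folded proteins and stable complexes in the PDB. It does best with compact domains, deep sequence alignments and conserved interfaces. Our Sm proteins have all three, joining through repeated β4–β5 strand pairing, and pICln has a folded core that pairs with the same edges. Experimental structures of both 6S and the mature core also predate its training, so we are on familiar ground.

Could it still build the wrong ring? The Sm proteins resemble each other, and one swap could change our distance by 10 Å or more. But their interfaces are distinct and well represented, so that is unlikely. We can see at a glance whether the order is D1–D2–F–E–G, closed by pICln in one case and D3–B in the other. The real mature ring needs RNA for stability, but the predictor will probably reproduce its familiar arrangement without it.

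What about the parts that aren't compact? The acidic regions of pICln and the Sm tails will be poorly predicted and could influence the pLDDT ranking. However, our Cα pair sits in folded domains, where we would expect variation of roughly 1–2 Å between models, well short of the 10 Å difference. The result also makes geometric sense, because we cross two subunit steps in 6S and three in the mature ring.

So we can report a predicted SmG–SmD1 separation of about 20 Å in 6S against 30 Å in the mature ring, naming the residues and giving the spread. These are Cα spans rather than pICln's diameter, and they indicate that it fills about one Sm position where B/D3 fills two. Loading B/D3 therefore requires pICln to leave, since it occupies the same interfaces, and the gap to widen by roughly 10 Å. That fits the SMN complex displacing pICln and holding an open pentamer for snRNA and B/D3, although static models do not establish the sequence of events.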